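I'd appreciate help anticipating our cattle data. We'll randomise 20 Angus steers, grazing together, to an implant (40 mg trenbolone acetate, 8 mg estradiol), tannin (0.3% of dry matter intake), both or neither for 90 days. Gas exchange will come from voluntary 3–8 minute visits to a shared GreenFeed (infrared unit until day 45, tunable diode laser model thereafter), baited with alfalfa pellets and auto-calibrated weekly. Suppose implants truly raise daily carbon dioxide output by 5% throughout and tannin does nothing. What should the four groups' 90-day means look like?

Your change of unit at day 45 could introduce a step in measured carbon dioxide, because gas calibration does not guarantee identical airflow measurement or breath capture. However, all four groups switch together. If the second unit read 10% low, every group's 90-day mean would fall by about 5%, leaving the implant ratio at 1.05. Distorting that ratio requires groups to contribute very different shares of their data to each period. Even a 60:40 split against 40:60 would shift the comparison by only about two percentage points, and averaging each steer within periods, then weighting the periods equally, removes this.

Voluntary visits could also mislead if implanted steers came at different times relative to grazing, since carbon dioxide output varies through the day. With one herd, the same bait and 90 days of visits, a persistent difference large enough to cancel the effect seems unlikely.

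You should expect control and tannin-only means to be similar, with implant-only and implant-plus-tannin means both about 5% higher and no underlying interaction. For illustration, if controls average 7.0 kg per day, tannin alone should also give about 7.0, and both implanted groups about 7.35. The unit change may shift all four absolute values together. With steers varying by roughly 5–10%, your observed means may not fall neatly into pairs, and the comparison of ten implanted against ten unimplanted animals may miss significance, but it should be centred on the true 5% increase.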